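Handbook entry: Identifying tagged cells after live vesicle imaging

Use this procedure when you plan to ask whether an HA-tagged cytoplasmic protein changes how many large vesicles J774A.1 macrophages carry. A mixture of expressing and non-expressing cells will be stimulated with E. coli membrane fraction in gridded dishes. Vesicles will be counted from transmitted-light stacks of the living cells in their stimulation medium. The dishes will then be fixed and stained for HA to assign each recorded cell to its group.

Use the lab's ordinary immunostaining procedure. Vesicle loss matters when counts are taken from stained samples, because large vesicles on these cells can detach during processing even after fixation. Here the counts come from images recorded before any liquid is changed, and the stain only has to show which cell bodies contain the tag.

1. Record the live stacks and note each field's grid square. These files supply the vesicle numbers, and the grid lets you find the cells again.
2. Fix promptly in 4% paraformaldehyde in PBS for 15 minutes at room temperature, so that the cells have little time to move from their recorded positions.
3. Rinse three times with PBS to remove the fixative.
4. Permeabilize with 0.1% Triton X-100 in PBS for 10 minutes. This gives the antibody access to the cytoplasmic tag.
5. Apply the usual serum block with Fc receptor blocking reagent for 30 minutes. Macrophages can otherwise bind antibodies regardless of their specificity.
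6. Incubate with anti-HA for an hour, then wash three times to clear unbound antibody.
7. Incubate with fluorescent secondary for an hour, covered to protect the dye, and wash three more times.
8. Counterstain with DAPI and return to the recorded squares. The pattern of nuclei helps you match each stained cell to its live image.
9. Classify the cells as positive or negative using the lab's normal threshold for HA. Apply the same threshold throughout so that the groups mean the same thing in every dish.
10. Have the live stacks scored by someone who cannot see the HA channel, which keeps expectations out of the counts.

Join each cell's live count to its HA status, and compare expressing with non-expressing cells across independent experiments.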